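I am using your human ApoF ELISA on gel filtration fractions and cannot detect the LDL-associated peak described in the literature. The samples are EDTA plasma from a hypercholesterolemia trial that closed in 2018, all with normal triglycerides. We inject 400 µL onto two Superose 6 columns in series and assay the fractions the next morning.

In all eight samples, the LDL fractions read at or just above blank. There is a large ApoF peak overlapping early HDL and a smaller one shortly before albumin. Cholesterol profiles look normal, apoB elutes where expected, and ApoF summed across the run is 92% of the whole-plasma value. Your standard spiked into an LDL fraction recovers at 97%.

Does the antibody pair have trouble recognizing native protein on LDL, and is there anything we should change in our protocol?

Your missing ApoF is most likely in the small peak before albumin. Even at −80 °C, ApoF gradually leaves LDL and elutes at about 96 kDa, so very little remains bound after years. The early HDL peak fits its 470 kDa complex, which appears stable in storage. Epitope masking is less likely but possible, since the spike only tests the standard, and hidden ApoF would also be missing from your whole-plasma value.

Keep your protocol, check the late peak against size standards, and estimate the original LDL-bound ApoF as the LDL peak plus the 96 kDa peak. Sum concentration times fraction volume across both, excluding the 470 kDa peak at the valleys, and divide by the 0.4 mL loaded. Report this as a reconstruction and compare groups with similar storage times, since it may not be exact for individuals.

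To check, run fresh, never-frozen hypercholesterolemic plasma. It should lack the 96 kDa peak, and an LDL peak shows that the antibodies recognize bound ApoF. A brief freeze and thaw won't reproduce the shift, which takes months.

If fresh plasma also lacks an LDL peak, immunoblot the LDL fractions. A clear band suggests masking, so try 0.1% Triton X-100 in samples and standards.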